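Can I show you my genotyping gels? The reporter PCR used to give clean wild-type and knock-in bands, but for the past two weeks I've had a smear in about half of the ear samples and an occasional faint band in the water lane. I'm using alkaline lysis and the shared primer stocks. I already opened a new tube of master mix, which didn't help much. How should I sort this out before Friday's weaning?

Yes, send them with the ladder and controls marked. From your description, I suspect two problems: overloaded or poorly neutralized lysates causing the smears, and contamination causing the water band. If that band matches an allele, suspect PCR carryover in the shared primers or water. If it is fuzzy and below about 100 bp, it is probably primer dimer.

Today, run four smeary lysates neat and diluted 1:10, using 1 µl per reaction, with fresh water and primers from an untouched stock. Include a known heterozygote, a wild type, a lysis blank and several water controls, plus water controls with the old primers. Use filter tips and pipettes that never handle PCR products. Order new primers now, since the shared stocks themselves may be contaminated.

If dilution clears the smears, dilute everything. Otherwise, remake the lysis solutions and heat a small punch in 75 µl of 25 mM NaOH with 0.2 mM EDTA at 95°C for 30 minutes, then add 75 µl of 40 mM Tris-HCl. Bands only with the old primers identify the source, while a band only in the lysis blank implicates those buffers.

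Repeat any calls from runs with an allele-sized water band. If it isn't solved by Friday, wean by sex with ear marks and keep everyone until the genotypes are reliable.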